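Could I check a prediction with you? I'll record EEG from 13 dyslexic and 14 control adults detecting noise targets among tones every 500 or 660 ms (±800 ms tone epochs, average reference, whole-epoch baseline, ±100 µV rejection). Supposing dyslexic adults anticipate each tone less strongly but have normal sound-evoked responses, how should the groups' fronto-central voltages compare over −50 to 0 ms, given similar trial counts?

I'll start at the source. Anticipating a regular tone normally produces a fronto-central negativity that builds towards its onset and then resets. Weaker anticipation means a shallower ramp. At intervals of 500 or 660 ms, that ramp rides on the tail of the previous tone's response, and each epoch includes both neighbouring tones. Those responses can shift the absolute voltage, but you have supposed they are equal between groups, so they drop out of the comparison at each rate.

Next I follow the signal through the average reference, which subtracts whatever all electrodes share. A fronto-central maximum loses some amplitude but keeps its sign with reasonable scalp coverage. Rejection at ±100 µV will hardly select on a signal of a few microvolts.

The baseline is where I would most expect to lose something, because the whole-epoch mean contains the anticipation itself. Any negativity held constant throughout the sequence disappears. For the effect to vanish, though, the group difference just before the tone would have to be no larger than its average across the epoch, and anticipation of each tone should peak near that moment. As a rough illustration, linear ramps reaching −2 µV in controls and −1 µV in dyslexic adults have means near −1 and −0.5 µV. After subtraction, the 1 µV difference becomes about 0.5 µV in the same direction. The subtraction also creates an opposite difference earlier in the cycle, which I would avoid reading as an altered sound response.

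I therefore expect the dyslexic group to be less negative, or relatively more positive, than controls over −50 to 0 ms at both rates. The processing will shrink the difference without reversing it, and whether it reaches significance with 13 and 14 people depends on how much weaker the anticipation is.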